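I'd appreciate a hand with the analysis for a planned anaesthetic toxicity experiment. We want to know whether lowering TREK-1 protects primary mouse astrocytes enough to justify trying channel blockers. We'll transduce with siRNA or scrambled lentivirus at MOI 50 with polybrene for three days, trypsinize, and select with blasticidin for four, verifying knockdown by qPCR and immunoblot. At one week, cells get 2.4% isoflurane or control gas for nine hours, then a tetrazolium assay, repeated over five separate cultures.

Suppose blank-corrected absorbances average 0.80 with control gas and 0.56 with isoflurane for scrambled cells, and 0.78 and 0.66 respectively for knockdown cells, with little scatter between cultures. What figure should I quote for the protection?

Let's put each group against its own control gas. For scrambled cells, we have 0.56 over 0.80, so 70% of the signal remains and 30% is lost. For knockdown cells, we have 0.66 over 0.78, so 84.6% remains and 15.4% is lost.

Before subtracting, we should ask whether the preparation could have created that gap. Polybrene, lentivirus, trypsin and blasticidin all stress astrocytes, and selection might leave a hardier population. But both groups go through the same steps, they have four days to replace trypsinized surface proteins, and their control readings differ by only 2.5%. We would need substantially different selection that happened to leave almost identical baselines across five cultures, which is unlikely.

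Next we ask what the absorbance measures. Tetrazolium reduction reflects both cell number and metabolism, and isoflurane can affect mitochondrial activity without killing cells. If knockdown simply raised dye reduction, we would see that under control gas too, and we don't. Some of the preserved signal could still be preserved metabolism, so we should name the endpoint accurately, and add a cell count or LDH measurement if we want to claim fewer deaths. That leaves the arithmetic unchanged.

Now we subtract. The loss falls from 30.0% to 15.4%, a difference of 14.6 percentage points, and 14.6 over 30.0 is 49%. Comparing 0.66 directly with 0.56 gives an 18% higher signal, but that doesn't tell us how much of the injury was prevented.

So we quote about 49% protection: TREK-1 knockdown roughly halved the isoflurane-induced loss of tetrazolium-measured viability, raising it from 70% to 85% of matched controls. We calculate the percentage-point difference within each of the five cultures and give its confidence interval, testing the interaction between knockdown and gas with culture as a block. With knockdown verified and little scatter, an effect this size justifies trying channel blockers.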